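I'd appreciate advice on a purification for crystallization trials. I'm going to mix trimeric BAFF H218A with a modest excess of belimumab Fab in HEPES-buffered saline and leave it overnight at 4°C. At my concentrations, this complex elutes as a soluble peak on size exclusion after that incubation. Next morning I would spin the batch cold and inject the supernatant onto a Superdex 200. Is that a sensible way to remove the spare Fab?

A cold spin passes on only the complex that remains dissolved in the cold. That matters for concentrated BAFF 60-mer with excess atacicept, which precipitates on ice and must be retrieved from the pellet at room temperature. Your trimer–Fab complex is recoverable in solution after a night at 4°C, so your plan is sound.

Incubate overnight, centrifuge cold and inject the supernatant as you propose. The complex will elute before the smaller, unbound Fab. Pool that earlier peak and concentrate it for your crystallization trials.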